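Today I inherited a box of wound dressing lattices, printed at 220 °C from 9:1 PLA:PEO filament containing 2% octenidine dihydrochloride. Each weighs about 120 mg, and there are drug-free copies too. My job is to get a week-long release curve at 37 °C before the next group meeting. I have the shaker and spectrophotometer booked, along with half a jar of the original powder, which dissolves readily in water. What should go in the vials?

Start with 2 wt% Tween 20, made from 20 g in 980 g water. Printing this hot can leave octenidine active but barely water-soluble, so water could show almost no release where surfactant draws out nearly everything. The jar tells me little about the printed drug. I'll give some powder the same heat history, extrusion included, measure its solubility in Tween at 37 °C, and use a volume of at least 3 × drug load / that solubility. Evidence is thin and Tween probably overstates wound delivery, so I'll run water and simulated wound fluid alongside.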